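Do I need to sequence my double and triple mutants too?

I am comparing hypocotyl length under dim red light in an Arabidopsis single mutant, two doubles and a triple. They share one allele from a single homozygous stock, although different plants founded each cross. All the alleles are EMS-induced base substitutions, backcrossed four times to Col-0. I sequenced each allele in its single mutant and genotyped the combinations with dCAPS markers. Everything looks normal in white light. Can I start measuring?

Yes, your markers are enough to go ahead.

Sequencing every relative matters when lines share a T-DNA insertion. Integration can leave large rearrangements beside the insert, and a stock that is homozygous by PCR can contain several versions with identical bands. Separate crosses can fix different versions, so one line's sequence does not settle the structure of the others.

Your alleles are EMS base substitutions. No DNA was integrated, so there is no insertion-associated structure to track, and your markers test the very bases that define the mutations. The ordinary procedure applies.

1. Genotype the parent of each experimental seed batch at every relevant locus. Include wild-type, heterozygous and homozygous mutant controls so that you can recognise incomplete digestion, along with a no-template control.

2. Use seed from parents grown together, and harvest and store it in the same way. Include Col-0 and all the single mutants.

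3. Sow the genotypes together on replicate plates, randomising their positions. Stratify the seed and give a white-light pulse to synchronise germination.

4. Measure the red light at plate level and rotate the plates among shelf positions. Keep a matching set in darkness to distinguish a light response from a general elongation defect.

5. Photograph the seedlings at a fixed age and measure them with the genotype labels hidden. Repeat with independent sowings.

6. Fit length against genotype, accounting for plate and sowing. Report your planned contrasts, such as the triple against each double, with confidence intervals.

7. Support the main conclusion with a second allele or complementation, as you would for any EMS mutant, since backcrossing removes tightly linked substitutions slowly.

In your methods, say that the alleles were sequenced in the single mutants and followed through the crosses by dCAPS. Nothing you describe calls for long-read assemblies of each line.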